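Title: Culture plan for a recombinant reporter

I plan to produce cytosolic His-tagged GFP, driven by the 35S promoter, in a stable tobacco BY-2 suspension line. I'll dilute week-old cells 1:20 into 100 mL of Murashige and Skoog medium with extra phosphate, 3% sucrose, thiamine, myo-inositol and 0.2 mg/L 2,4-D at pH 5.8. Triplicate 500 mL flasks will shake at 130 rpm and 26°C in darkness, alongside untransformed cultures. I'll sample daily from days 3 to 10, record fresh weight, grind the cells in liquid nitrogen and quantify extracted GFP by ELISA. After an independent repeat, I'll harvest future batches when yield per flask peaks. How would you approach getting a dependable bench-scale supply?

A week-old BY-2 cell diluted 1:20 moves from depleted medium into fresh sugar, phosphate and auxin. After a short lag it divides for several days, then slows and enlarges as nutrients run down. Darkness does no harm because it lives on sucrose, and the extra phosphate suits its rapid growth. Oxygen could become limiting as the suspension thickens, but a flask filled to one fifth and shaken at 130 rpm should supply enough for both respiration and GFP maturation.

The GFP folds in a near-neutral cytosol, where it is stable and separated from the acidic medium and secreted proteases. Late in the culture, starvation and cell death could reduce the amount present, while water uptake could inflate fresh weight. Neither is likely to mislead the harvest decision, because sampling from days 3 to 10 should bracket the peak, and yield per flask is unaffected by how watery the cells are. Daily withdrawals of roughly a millilitre would change the culture volume only modestly.

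At harvest, broken vacuoles release acid and proteases. However, grinding in liquid nitrogen holds these in check until extraction, and folded GFP resists proteolysis well. ELISA could count some nonfluorescent protein, but that fraction is unlikely to shift the best harvest day much, and the untransformed cultures will reveal background from plant material.

Over many passages, silencing or overgrowth by weakly expressing cells could lower output. The line is described as stable, though, and nothing given suggests a decline. The independent repeat will test whether timing and yield carry over to a new inoculum, and any later drift would show in the amount recovered from each batch.

Go ahead as planned, harvesting at the reproducible peak in yield per flask. It is very likely to provide a dependable bench-scale supply, although the absolute yield remains to be measured.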